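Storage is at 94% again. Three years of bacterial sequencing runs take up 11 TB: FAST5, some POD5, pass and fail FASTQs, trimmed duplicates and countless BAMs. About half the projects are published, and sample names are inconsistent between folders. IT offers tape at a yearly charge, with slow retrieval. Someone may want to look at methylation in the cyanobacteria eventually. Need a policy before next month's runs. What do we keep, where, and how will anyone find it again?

Keep raw signal on tape, keep one read set and the final results on disk, and delete what you can regenerate.

1. Catalogue first. Give each isolate a permanent ID, and record its old names, owner, run, barcode, chemistry, basecaller, locations and accessions in one backed-up sheet. Run IDs in read headers help resolve naming conflicts.
2. Convert FAST5 to POD5, which is usually smaller, checking read counts before deleting originals.
3. Tape the signal for all cyanobacteria and unpublished projects, since methylation can't be called from ordinary FASTQs. Bundle by run with checksums and a README, keep a second cyanobacterial copy, and test a restore before clearing the disk. Older R9 data will need an older Dorado release, so archive that too.
4. Keep compressed pass FASTQs, assemblies, annotations and scripts on backed-up disk.
5. Delete fail reads, trimmed duplicates and alignment BAMs for quick space. Spare any BAM that holds the only basecalls or has MM/ML methylation tags.
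6. For published projects, confirm the reads are in ENA or SRA, then drop local reads and non-cyanobacterial signal after two weeks' notice to owners.

From next month, require a catalogue ID before sequencing, and move signal to tape after 90 days.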